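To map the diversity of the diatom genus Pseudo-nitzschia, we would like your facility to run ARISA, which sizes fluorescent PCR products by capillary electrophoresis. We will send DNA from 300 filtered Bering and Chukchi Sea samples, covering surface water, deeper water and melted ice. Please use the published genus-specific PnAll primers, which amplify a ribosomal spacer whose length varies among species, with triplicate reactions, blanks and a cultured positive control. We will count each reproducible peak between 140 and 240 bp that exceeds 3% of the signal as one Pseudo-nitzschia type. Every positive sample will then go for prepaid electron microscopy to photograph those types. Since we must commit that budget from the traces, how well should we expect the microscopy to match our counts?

Each peak tells us that the primers copied something of a particular length. To turn that into a photograph, we need the product to be real, its length to represent one type, its source to be Pseudo-nitzschia, and enough cells to be present to find.

Triplicates and blanks deal reasonably well with sporadic artifacts and contamination. Length is an imperfect label, since two species can share a size and one can carry several spacer variants, but that would shift counts by a type or two while still leaving Pseudo-nitzschia to photograph. Rarity matters somewhat more. The 3% cutoff is relative, so a handful of cells can produce a dominant peak. Even where cells are plentiful, examining 100 gives about a 95% chance of seeing a type at 3%, provided signal roughly tracks cell number.

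The source of the DNA is the larger uncertainty. Primers are genus-specific only relative to the organisms they have been checked against. Fragilariopsis is a very close relative of Pseudo-nitzschia and is often abundant in Arctic water and sea ice, alongside Nitzschia and other pennate diatoms. Close relatives are the most likely to share primer sites, and even a mismatched template can amplify when it greatly outnumbers the target. Any resulting product between 140 and 240 bp would recur in all three reactions, be absent from blanks and leave the cultured control looking perfect. We would count it as a type, and could pay to examine a sample containing no Pseudo-nitzschia at all.

We should expect only a partial match, with a substantial risk that the traces overcount both types and positive samples, especially in melted ice and ice-influenced water. We are fairly confident of that direction, but cannot estimate its size from lengths alone. Before committing the microscopy budget, we should sequence products from a subset covering every recurring peak size in all three habitats, then book only samples whose peaks are confirmed as Pseudo-nitzschia in that habitat.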